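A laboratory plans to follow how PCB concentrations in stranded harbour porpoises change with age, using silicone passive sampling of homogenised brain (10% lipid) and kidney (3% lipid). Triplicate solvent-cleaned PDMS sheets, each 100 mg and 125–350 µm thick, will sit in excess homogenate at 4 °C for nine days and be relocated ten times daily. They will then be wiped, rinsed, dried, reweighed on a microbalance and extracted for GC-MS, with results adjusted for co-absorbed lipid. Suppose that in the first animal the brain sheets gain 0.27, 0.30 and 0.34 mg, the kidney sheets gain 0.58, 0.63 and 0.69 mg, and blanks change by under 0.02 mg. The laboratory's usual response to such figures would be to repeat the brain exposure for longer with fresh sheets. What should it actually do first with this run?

Repeating the brain exposure would make sense if the smaller weight gain meant that those sheets were lagging behind. They gained about 0.30% of their mass against 0.63% for kidney, although brain has over three times the lipid. The blanks are too steady and the replicates too close for us to blame the balance. Residue left after wiping could inflate the kidney figures, but that would be no reason to repeat the brain.

So what should we expect a sheet to gain? The familiar picture of silicone taking up a fairly constant fraction of its weight comes from oils and fatty tissues dominated by triglycerides. Brain lipid is mostly phospholipid, sphingolipid and cholesterol held in membranes, and the polar lipids in particular enter PDMS poorly. Kidney may well offer more free neutral lipid despite its lower total. A smaller gain in brain is therefore plausible even at equilibrium, and longer exposure might add mainly products of decomposition.

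Could the PCBs still be short of equilibrium? They could, since the homogenate is cold and the heavier congeners move slowly through its watery phase. Excess tissue and about ninety relocations work against local depletion, though, and the balance cannot settle the matter, because PCBs partition into silicone independently of the lipid we are weighing. Thickness can settle it. At equal mass, a 125 µm sheet has 2.8 times the area of a 350 µm sheet, so it should contain more PCB if uptake is unfinished and the same amount if it is complete.

I am fairly confident that the gains reflect lipid composition, although we have not measured that. We should extract these sheets and run the GC-MS now, adjusting each for its own weight gain. As a check, we compare the heaviest congeners between thin and thick sheets, and repeat the exposure only if the thin ones are consistently higher.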